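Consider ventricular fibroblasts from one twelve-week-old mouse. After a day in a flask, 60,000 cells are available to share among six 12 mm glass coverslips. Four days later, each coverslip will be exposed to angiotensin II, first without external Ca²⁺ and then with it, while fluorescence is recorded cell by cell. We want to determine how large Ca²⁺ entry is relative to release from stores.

Each trace reflects the state a cell has reached during culture. Widely spaced fibroblasts become myofibroblast-like by recording day, with diminished release and possibly unmeasurable entry. Closely packed ones largely preserve both. The measured ratio therefore depends on local density, ρ.

Cells settle beneath the liquid that carries them. If N cells attach within a circle of diameter d, then

ρ = 4N/(πd²).

Here N is at most 10,000. Wetting the entire coverslip, the obvious choice, gives only about 90 cells/mm². Requiring ρ ≥ 300 cells/mm² and rearranging gives

d ≤ √[4 × 10,000/(300π)] ≈ 6.5 mm.

Allowing for some failed attachment, keep d within 6 mm. An unspread 10 µL drop on dry glass can meet this condition, which fixes the concentration at 1,000 cells/µL. Attached cells stay in place, so after one to two hours in a humidified incubator, 1–2 mL of medium can be added gently without lowering ρ. Density falls at the edge, so measure interior cells.

The value 300 is empirical and thinly supported. Check it by varying density and examining entry alongside α-smooth muscle actin staining.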